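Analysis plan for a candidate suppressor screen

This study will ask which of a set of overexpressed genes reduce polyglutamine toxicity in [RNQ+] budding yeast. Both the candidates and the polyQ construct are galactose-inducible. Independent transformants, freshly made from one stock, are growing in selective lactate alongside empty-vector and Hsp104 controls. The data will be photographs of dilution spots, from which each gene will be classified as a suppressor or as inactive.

Each culture will be spotted both directly and after overnight growth in 2% galactose. The primary endpoint will be reproducible, uniform growth of preinduced cells beyond identically treated empty vector. Direct spotting alone risks false negatives, because polyQ can aggregate before a co-induced suppressor acts.

Isolated colonies on the direct plates will be counted. Recurrence with a candidate but not with empty vector will be supporting evidence, probably reflecting gradual Rnq1 seed loss.

Because support for this design is qualitative, a pilot must show even Hsp104 growth with empty vector still inhibited.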